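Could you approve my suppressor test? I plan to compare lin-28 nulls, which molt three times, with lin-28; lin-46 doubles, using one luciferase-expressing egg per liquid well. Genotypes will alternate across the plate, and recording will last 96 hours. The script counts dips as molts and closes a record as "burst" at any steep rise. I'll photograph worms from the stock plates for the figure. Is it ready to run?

Edge effects needn't worry you, since alternating the genotypes spreads them over both.

I would hold off, though, because the script turns a curve shape into a diagnosis. Such rules mislead whenever a second event can draw the same shape. Here a defective fourth molt can do so, perhaps in half your doubles. They would be scored as three-molt animals, and you would underestimate suppression.

A steep rise where a dip belongs can mean that the pharyngeal cuticle hasn't been shed, and it doesn't establish bursting or immediate death. Why it brightens the well is unknown. Have the script flag these traces, then stop after the event and recover those animals, along with doubles whose traces are normal. Stock plates will miss the defect, as the doubles look normal on agar. Inspect head and vulva by differential interference contrast, looking especially for old cuticle attached through the mouth plug. Report three dips plus confirmed shedding failure as four molts attempted and three completed, which is partial suppression.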